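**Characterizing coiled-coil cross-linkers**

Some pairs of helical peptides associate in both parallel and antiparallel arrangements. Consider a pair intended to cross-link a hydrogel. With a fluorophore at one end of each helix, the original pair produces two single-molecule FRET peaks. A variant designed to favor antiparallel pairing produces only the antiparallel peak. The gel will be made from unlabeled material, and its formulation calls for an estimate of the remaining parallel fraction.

The histogram reflects the substitution and fluorophores acting together. A terminal fluorophore has different surroundings in the two arrangements and may destabilize only the parallel one. Both peaks can survive in the original pair, yet a weak substitution then appears completely effective. Without labels, parallel pairing could remain nearly as common as before, or even predominate. Neither tight binding nor a larger data set excludes this.

The following procedure resolves the question, with step 5 carrying the most weight.

1. Model the fluorophores in both arrangements, and place them away from both interfaces and the substitution.
2. Develop a readout that requires no label. If the arrangements differ mechanically, pull on single pairs through site-specific tethers. Fuse a known marker domain to each partner and retain only traces in which both unfold. The markers must unfold before either arrangement separates.
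3. Classify entire traces, since a strong complex can break at low force after a stabilizing element unfolds. Verify that the fractions are constant across pulling speeds and that substitutions against opposite arrangements move them in opposite directions.
4. Compare the original pair's fractions between techniques. A parallel peak that is too small in FRET warns that substitutions against it will look too successful.
5. Measure the variant, labeled and unlabeled, in the independent assay, preferably beside both forms of the original. Label and substitution effects need not be additive.
6. Express each parallel fraction f as odds, f/(1−f). Divide labeled by unlabeled odds to obtain the label bias. Divide unlabeled variant odds by unlabeled original odds to obtain the substitution's effect.
7. Report the unlabeled variant's fraction. Relocating the fluorophore offers an additional check.

Evidence on the size of this bias is limited, so no correction factor can be borrowed from another complex. Brief contacts may also favor whichever arrangement forms faster. Because a gel has time to equilibrate, vary the contact time before applying the result.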